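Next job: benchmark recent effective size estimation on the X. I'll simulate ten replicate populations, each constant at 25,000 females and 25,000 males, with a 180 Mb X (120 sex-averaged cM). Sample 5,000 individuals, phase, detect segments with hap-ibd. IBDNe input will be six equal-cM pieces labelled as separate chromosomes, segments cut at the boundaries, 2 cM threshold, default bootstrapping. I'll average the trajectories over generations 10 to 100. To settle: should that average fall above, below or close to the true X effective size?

Let's put the target on the board first. The X effective size is 9NfNm/(2Nf + 4Nm), so we are aiming at 37,500, and each piece is 20 cM long.

Now we ask what cutting does. A 3 cM segment has roughly a 15% chance of crossing a boundary, and its fragments may drop below threshold. If we treated fragments as complete segments, ancestry would look too old. But IBDNe models finite chromosomes, including segments that reach their ends. Along the chromosome, a cut just limits our window on the same process, as a real end does. We therefore lose a little information without introducing much bias.

Could detection shift things instead? Missed segments would inflate the estimate, but with 5,000 individuals, dense markers and males already phased, we should recover most segments above 2 cM. That probably leaves an error of a few percent, with more noise towards generation 100.

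So we expect the average to fall close to 37,500. We should use the sex-averaged map throughout, count each male as one haplotype, and set IBDNe's minimum region length below 20 cM so that it accepts the pieces.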